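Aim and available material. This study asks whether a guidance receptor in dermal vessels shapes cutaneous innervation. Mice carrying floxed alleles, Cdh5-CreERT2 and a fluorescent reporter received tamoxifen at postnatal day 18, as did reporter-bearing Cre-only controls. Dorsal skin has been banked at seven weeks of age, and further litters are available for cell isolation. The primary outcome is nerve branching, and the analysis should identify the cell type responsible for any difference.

Attribution rule. Any difference will initially be assigned to Cdh5-expressing cells. Perineurium expresses VE-cadherin and recombines with this driver, so the primary comparison cannot isolate an endothelial effect.

Recombination and expression. We will inspect single confocal planes of thick sections for reporter-positive, CD31-negative sheaths around large neurofilament-positive bundles. Receptor expression and loss will be measured in reporter-sorted populations, with perineurium defined by Krt19, Slc2a1, Itgb4 and Perp without Pecam1. The rule will be relaxed if non-endothelial populations lack expression or demonstrably retain the gene.

Deciding experiment. Otherwise, we will delete the receptor with Krt19-CreERT, which sparsely targets perineurium and spares skin vessels. A blinded scorer will count branch points per reporter-positive nerve structure in mutants and reporter-bearing controls matched for hair cycle stage. Follicles also recombine, so their morphology and cycling will be assessed.

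Interpretation. Tests will be two-sided, because evidence that perineurial receptor loss alters branching is limited to Alk1. A reproduced phenotype will support perineurial involvement, while a null result will be inconclusive. An endothelial conclusion will require a driver verified to spare perineurium.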